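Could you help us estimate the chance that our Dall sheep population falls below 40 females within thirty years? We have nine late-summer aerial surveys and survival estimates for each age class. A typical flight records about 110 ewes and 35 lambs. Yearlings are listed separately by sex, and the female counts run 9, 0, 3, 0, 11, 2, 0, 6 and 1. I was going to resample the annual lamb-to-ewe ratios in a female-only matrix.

Those three zeros, despite steady lamb crops, suggest that yearlings are being called ewes. Your ratios would understate recruitment by varying amounts and exaggerate the risk.

Resample R = lambs / (ewes + all yearlings) instead, since that mistake cannot alter it. In each simulated year, apply survival first, then add female lambs as 0.5 × R × (adult females + 2 × yearling females). Although yearlings do not breed, counting the females twice rebuilds the denominator, males included, provided flights encounter both sexes equally. Pooling without this step would make the forecast gloomier still.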